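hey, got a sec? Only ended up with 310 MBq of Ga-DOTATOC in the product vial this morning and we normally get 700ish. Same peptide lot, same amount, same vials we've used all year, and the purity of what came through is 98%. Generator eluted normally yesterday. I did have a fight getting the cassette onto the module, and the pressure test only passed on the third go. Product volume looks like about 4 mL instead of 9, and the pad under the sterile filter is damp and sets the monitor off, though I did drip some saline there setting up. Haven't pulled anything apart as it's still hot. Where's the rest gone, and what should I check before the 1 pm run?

Most likely it's in that pad, from a leak at the sterile filter or its connector. You have 4/9 of the volume and 4/9 of the activity, so the concentration is normal and about 5 mL of finished product went missing. Saline alone wouldn't set the monitor off.

With tongs and fresh gloves, bag the pad and measure it away from the module, ideally in the dose calibrator. Around 390 MBq, corrected to when you assayed the vial, settles it. If it's much lower, look for liquid held in the line or filter from a kink, blocked vent or misseated valve. Check the activity traces, then assay the filter, cartridge and waste when dose rates allow.

Hold this batch and tell whoever releases it, since a leak puts sterility in doubt despite the 98% purity. Keep the filter for integrity testing.

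Before 1 pm, survey and clean the area, check that the mount and valve actuators are aligned and undamaged, and fit a new cassette, filter and vent needle. Check the outlet connections by hand, as the pressure test may not cover them. If it doesn't pass first time, find out why, and try a cold saline transfer over a dry pad on a spare cassette. The generator needs about four hours between elutions to recover roughly 90%, so warn the clinic if you'll be short.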